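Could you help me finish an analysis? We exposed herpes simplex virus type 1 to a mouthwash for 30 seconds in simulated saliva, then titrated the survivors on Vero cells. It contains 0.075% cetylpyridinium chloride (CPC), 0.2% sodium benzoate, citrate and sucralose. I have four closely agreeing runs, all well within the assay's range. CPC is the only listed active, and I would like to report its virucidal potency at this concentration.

The usual approach is to assign the mouthwash's log reduction to CPC because nothing else in it kills virus. That overlooks ingredients that hold CPC back. Benzoate can do so, and your result probably underestimates CPC alone, perhaps greatly. All four runs would share that bias.

The essential experiment is to put 0.075% pure CPC beside the mouthwash. In the same run, include CPC plus benzoate, CPC plus citrate and, if available, the vehicle, all at product concentrations. Benzoate is the leading suspect, at about 14 mM against roughly 2 mM CPC.

Hold pH, saliva load and timing constant. Stop exposure with size-exclusion spin columns, and check virus recovery and residual cytotoxicity for each solution. Calculate log10(control titer / treated titer) using column-processed controls.

An additive that lowers the reduction beyond replicate variation is an antagonist. If CPC reaches the detection limit both with and without it, dilute or shorten exposure. Should the rebuilt mixture differ from the mouthwash, investigate other ingredients and the actual CPC content.

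Evidence on benzoate is thin and may not carry over to your virus. Until this comparison is done, report your number as the formulation's.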